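Something can look finished while failing its most demanding requirement. Pancreatic precursors grown from stem cells may display both accepted identity markers and still yield few insulin-making cells, possibly because they have been patterned partly towards intestine. Counting marked cells then inflates the usable supply.

A designed protein can similarly be helical and heat-resistant, yet barely bind its target. Its helices may be wrongly arranged, since tying their distant ends together can greatly improve binding. In each case, the convenient test omits something essential.

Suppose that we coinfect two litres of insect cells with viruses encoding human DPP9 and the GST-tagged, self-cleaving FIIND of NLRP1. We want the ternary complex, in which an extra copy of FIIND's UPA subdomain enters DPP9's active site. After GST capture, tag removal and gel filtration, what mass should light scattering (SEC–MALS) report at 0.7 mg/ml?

Purifying together is this plan's identity marker. It shows contact, while the desired product also needs a liberated subdomain, so it can make an incomplete assembly seem complete.

The particular obstacle is that cleaved FIIND holds tightly to its UPA. What accompanies DPP9 through purification is then a binary partner with a Kd of 2–4 µM, which falls away on further dilution. Expect 190–200 kDa, essentially bare DPP9 dimer, and a small FIIND peak. Laboratories disagree about this outcome, so test it in your own preparation.

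Alongside it, grow a culture with a third virus encoding SUMO joined directly to UPA's first residue, 1213. The cells remove SUMO, providing free UPA. Run both products at 0.5–1 mg/ml and fit each part of any double peak separately. Successful assembly should add a leading species of about 250–265 kDa.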